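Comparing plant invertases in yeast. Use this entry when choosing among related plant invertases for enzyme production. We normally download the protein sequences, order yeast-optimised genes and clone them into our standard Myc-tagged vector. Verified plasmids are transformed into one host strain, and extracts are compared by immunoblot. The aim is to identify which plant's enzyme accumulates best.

Complete steps 1 to 5 before choosing gel loads. Plasmid verification shows that an insert matches its design, but it cannot show that the design matches the plant.

1. **Record where each sequence came from.** A RefSeq entry and its parent submission usually represent the same data, so their agreement proves nothing.
2. **Obtain a separately determined sequence.** This is the most important step. Prefer the same cultivar, to limit natural variation, and sequence source material if nothing is available.
3. **Align both protein versions with several relatives and examine each difference.** High identity is no safeguard. In RefSeq rhesus lymphocryptovirus gH, a likely assembly error around residue 614 leaves a full-length protein that lacks a cysteine and expresses very poorly.
4. **Flag lost conserved cysteines, new prolines and clusters of mismatches next to gaps.** Read the native DNA at each site, because neighbouring insertions or deletions can shift and then restore the frame without creating a stop.
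5. **Adopt the version backed by independent reads and conservation.** Rebuild if needed, since a heavier load only puts more of the wrong protein on the gel.
6. **Express both versions beside the comparison invertase.** Keep the vector, tag and any required partners matched. Load equal total protein in a dilution series and normalise unsaturated bands to total protein, so that signal reflects abundance.
7. **Interpret the correction.** If changing only the disputed stretch restores expression, that stretch caused the deficit. If the sequences agree or the change does nothing, examine transformation, solubility and real biological differences.

The evidence for this precaution comes from one viral gene and supplies no expected effect size, so measure your own in step 6. Most entries will pass, and correct sequences can still give unequal yields.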